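A plant biologist would naturally assume that spoiling an enzyme's signal sensor leaves it idle. Yet when the bacterial enzyme ThsA is made in leaves, such mutations can activate it and kill tissue, possibly because the sensor doubles as a restraint.

A microbiologist might equally expect a gene deletion to remove just the iron carrier pyoverdine. A separate antimicrobial activity can go with it, perhaps because they share equipment, and pyoverdine is mistaken for the inhibitor. Both changes reach beyond their targets.

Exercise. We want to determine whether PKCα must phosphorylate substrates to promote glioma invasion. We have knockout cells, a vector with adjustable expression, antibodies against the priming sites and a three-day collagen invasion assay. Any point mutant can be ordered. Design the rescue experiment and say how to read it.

Solution. We must alter an active site that, like the sensor or the shared equipment, may have another job: shaping the protein. Losing that would overstate the need for catalysis, as with pyoverdine. An unintended gain, as with ThsA, could conceal it.

Order both D463N and D463H. Each is primed and inactive, but D463N binds ATP over 1,000-fold more weakly than wild type and can lose other functions, whereas D463H can mimic or exaggerate wild type. Because labs' results are mixed, measure ATP affinities and activation-induced turnover yourself. Assay invasion beside wild type and vector at endogenous levels. Rescue by either mutant argues that catalysis is dispensable, though overshooting suggests a bypass. Infer a requirement only if both fail, including one with near-normal regulation.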